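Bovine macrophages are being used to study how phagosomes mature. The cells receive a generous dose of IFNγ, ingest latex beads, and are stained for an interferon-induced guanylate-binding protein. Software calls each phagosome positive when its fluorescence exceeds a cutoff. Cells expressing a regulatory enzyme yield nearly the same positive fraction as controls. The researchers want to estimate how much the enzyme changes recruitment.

Reporting zero change would confuse an unchanged count with an unchanged amount of protein. A simple model shows two places where a difference can vanish.

Let induction supply T units of protein, of which the enzyme disables at most K. If loading is proportional to what remains, the fractional loss is K/T whenever T exceeds K. At T = 2K, half the coat disappears. At T = 100K, only 1% does. Sensitivity is therefore greatest when induction barely gives a dependable signal.

Next, the software converts intensity into yes or no. A phagosome falling from ten times the cutoff to twice the cutoff loses 80% of its signal without changing category.

It follows that you should dilute IFNγ serially in control cells, then compare active enzyme, inactive enzyme and vector from the lowest usable dose upward, checking that target expression matches. Find beads in transmitted light and measure their background-corrected fluorescence at fixed, unsaturated settings. Estimate the loss at each dose as 1 − (active mean / control mean).

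Limited enzyme capacity is an unproven assumption. Check its prediction that the loss fades as induction increases.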